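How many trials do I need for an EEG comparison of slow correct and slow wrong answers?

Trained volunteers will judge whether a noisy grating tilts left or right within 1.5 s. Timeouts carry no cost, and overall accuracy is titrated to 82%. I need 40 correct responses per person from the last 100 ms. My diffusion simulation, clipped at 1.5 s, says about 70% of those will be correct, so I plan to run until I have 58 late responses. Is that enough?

Probably not. Budget for nearer 80, plus a margin for sampling variation and artefacts.

Your 70% assumes that people hold one standard of evidence throughout. With a familiar time limit, even a costless one, they tend to lower it progressively. Timeouts become scarce, and accuracy drifts down to around a coin toss at the limit. Your 58 responses might therefore contain only about 30 correct ones. Easier gratings are unlikely to rescue you, because they end up near chance too.

Published findings conflict, and the support comes from motion tasks, so pilot this first:

1. Count each person's timeouts and check that the RT tail is smooth.
2. Fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), holding b1 nonnegative and picking a from a grid by squared error.
3. See whether the fit falls steeply to about 50% at 1.5 s while timeouts stay rare.
4. Average fitted p over responses in your last 100 ms, and divide 40 by it.
5. Divide that by the observed fraction of trials in the interval to get total trials.

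Bear in mind that many of those correct answers will be lucky guesses, which affects what your EEG contrast means.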